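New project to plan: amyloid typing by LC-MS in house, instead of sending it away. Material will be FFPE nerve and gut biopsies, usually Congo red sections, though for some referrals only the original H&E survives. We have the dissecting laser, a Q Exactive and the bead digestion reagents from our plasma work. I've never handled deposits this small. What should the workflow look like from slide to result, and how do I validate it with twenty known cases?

I would dissect Congo red positive deposits and digest them in a single tube, following the established Mayo Clinic approach. Skip your plasma bead cleanup, because losses matter at this scale.

Cut 8 to 10 µm sections onto membrane slides, dewax, stain and leave uncovered. Have a pathologist confirm the deposits, then dissect under fluorescence. Aim for about 60,000 µm² per replicate, pooling small deposits, with two or three replicates per case. Inspect the caps to confirm capture, and include adjacent negative tissue and a membrane blank.

For H&E referrals, scan the slide and get permission to consume it. Soak off the coverslip in xylene, rehydrate, destain in acid alcohol and restain with Congo red. If your laser cannot lift tissue from plain glass, use a needle and expect more background.

Collect into 35 µL of 10 mM Tris, 1 mM EDTA and 0.002% Zwittergent 3-16, at about pH 8. Heat at 98 °C for 90 minutes, sonicate for an hour and digest overnight at 37 °C with 0.2 to 0.5 µg trypsin. Reduce with DTT, acidify and load through a trap column. Run a 60 minute nanoflow gradient with top 10 acquisition, placing blanks between patients.

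Search human Swiss-Prot plus contaminants and amyloid variants at 1% FDR. Require at least two of serum amyloid P, ApoE and ApoA-IV, then call the precursor that dominates across replicates. Blood contributes immunoglobulin and transthyretin, so compare with the negative tissue and report ambiguous cases as indeterminate. ATTR still needs genotyping.

Optimise on spare material and fix your calling rules before testing the twenty blind. A useful mix is six AL lambda, four AL kappa, six ATTR, two AA and two rarer types, covering both tissues, with negative biopsies in addition. Repeat five on different days, and test paired H&E sections and decreasing areas. Require no wrong types, counting indeterminates separately. Even 20 out of 20 gives a lower 95% confidence limit near 83%, so keep sending cases away in parallel initially.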